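An alteration aimed at one function often damages a second that relies on the same structure, and the first then looks more important than it is. The BRAF mutation R509H, intended to keep kinase molecules apart, also reduces their affinity for certain inhibitors. A lost drug response may be attributed to lost pairing when less drug is bound.

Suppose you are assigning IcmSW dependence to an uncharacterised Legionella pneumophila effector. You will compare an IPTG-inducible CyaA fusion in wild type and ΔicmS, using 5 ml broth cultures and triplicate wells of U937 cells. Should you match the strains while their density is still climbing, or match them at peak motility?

Either comparison is fair only if the deletion leaves the surrounding machinery whole. Adaptor activity is your target, as pairing is in BRAF, and general secretion is the function at risk. On entering stationary phase, ΔicmS cells degrade the coupling protein DotL. Matching at peak motility therefore lowers mutant export regardless of adaptor need and can produce a false assignment.

The BRAF defect is built into the protein, but this one arrives late, after Dot/Icm has become functional. Use cultures that are still climbing.

1. Immunoblot equal cell amounts hourly to find when the mutant's DotL declines.
2. Add IPTG in early exponential phase and induce for about 2.5 hours, aiming for comparable fusion levels.
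3. Harvest both strains in late exponential phase, before the decline.
4. Wash, spin equal numbers onto the cells, and measure cAMP after one hour.
5. Include dependent SdeA and independent RalF. If the mutant exports less RalF despite equal expression, move the harvest earlier.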